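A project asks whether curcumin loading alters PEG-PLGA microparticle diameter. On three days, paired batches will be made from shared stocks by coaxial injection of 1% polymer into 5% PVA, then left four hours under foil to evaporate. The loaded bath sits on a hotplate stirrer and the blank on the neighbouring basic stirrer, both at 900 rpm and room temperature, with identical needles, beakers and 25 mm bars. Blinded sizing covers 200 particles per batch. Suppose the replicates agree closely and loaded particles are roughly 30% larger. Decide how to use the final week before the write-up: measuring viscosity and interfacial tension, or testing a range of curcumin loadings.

Shared stocks and same-day pairing take care of most preparation drift, blinding guards against biased sizing, and 200 particles per batch should easily resolve a 30% difference. But every loaded batch would have been made on the hotplate stirrer and every blank on the basic one. Close agreement over three days cannot separate curcumin from equipment, because a steady difference between the machines would repeat just as neatly.

Could two stirrers set to 900 rpm matter that much? Identical needles, beakers and bars remove the obvious geometric differences, but the setting doesn't guarantee the bar's actual speed, since calibration and magnetic coupling vary between models. Where turbulent stirring breaks up droplets, a speed about 20% lower can give diameters about 30% larger. If your droplets are formed mainly at the coaxial tip, that sensitivity is weaker, although stirring still affects coalescence while they are soft. The plates may also warm differently over four hours, even with the heater off, and change how quickly the particles harden.

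Curcumin could certainly be responsible, by adding solids to a dilute polymer solution or altering the interface. Yet a change in viscosity or interfacial tension would only make that explanation plausible, without showing that it caused your size difference. A loading series on the existing arrangement would inherit the same ambiguity. Running it all on one stirrer would be valid, but could spend your last week on an effect that a single day would have called into question.

So use the first day to make a pair with the stirrers swapped. If the loaded particles are still about 30% larger, spend the remaining days on the loading range, making every batch, including the blank, on one stirrer, since that addresses your question more directly than the physical measurements do. If the larger size follows the hotplate, or the gap shrinks substantially, use those days to repeat loaded versus blank on one stirrer, and write up that comparison as your estimate of curcumin's effect.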